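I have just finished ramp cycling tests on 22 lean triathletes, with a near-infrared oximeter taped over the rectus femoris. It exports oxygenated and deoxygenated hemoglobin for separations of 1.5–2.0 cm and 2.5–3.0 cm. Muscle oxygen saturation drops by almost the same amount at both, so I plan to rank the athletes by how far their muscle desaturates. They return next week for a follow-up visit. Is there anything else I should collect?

Measure adipose thickness at the probe site in every athlete before ranking anyone. Fitting light loss against distance largely cancels thin absorbers such as skin pigment, but even a few millimeters of fat contribute to both pairs. Fat desaturates less than working muscle, so the drops can match while both are too small.

For each pair, calculate HbT = HbO + HbR and SmO2 = 100 × HbO/HbT, and take the fall from light pedaling to exhaustion. Plot and fit fall = a + b × thickness, reporting b with its confidence interval. A negative slope supports dilution, provided sex or fitness does not explain it. A flat slope would be inconclusive in your small, lean group.

Also calculate 100 × (HbT_long − HbT_short)/HbT_short. A positive value suggests layering, because muscle holds more hemoglobin than fat.

If falls shrink with thickness, call them probably attenuated and account for thickness when comparing athletes. The evidence for this effect is limited and correlational, so there is no established correction factor to take from it.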